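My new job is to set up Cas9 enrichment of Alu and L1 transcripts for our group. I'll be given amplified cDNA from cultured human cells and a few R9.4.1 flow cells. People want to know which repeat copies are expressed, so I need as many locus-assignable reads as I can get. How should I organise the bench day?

I'm tempted just to dephosphorylate, cut and ligate, but that would leave most pores occupied by adapter and fewer than one in ten reading. Blocking 3′ ends prevents nearly all that occupancy, so my morning goes to terminal transferase and 0.1 mM ddGTP, for two hours at 37 °C, followed by heat inactivation and beads. Then I'll dephosphorylate and cut. Before tailing and ligating, I'll digest with thermolabile protease and heat-kill it, which is worth about fourfold. Roughly fortyfold more early yield overall justifies three hours, so I'm ordering both enzymes and the ddGTP.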